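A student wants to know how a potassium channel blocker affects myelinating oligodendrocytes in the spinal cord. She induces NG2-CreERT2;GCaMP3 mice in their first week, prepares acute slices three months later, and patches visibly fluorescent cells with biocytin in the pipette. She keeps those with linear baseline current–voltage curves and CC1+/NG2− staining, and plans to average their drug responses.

**1. She needed to see native GCaMP3 before patching. Why does that matter?**

This fluorescence declines as oligodendrocytes mature. Myelinating cells may be plentiful after three months yet too dim to be chosen, so her average most likely describes differentiating cells that lack myelin basic protein (MBP).

**2. Don't her inclusion criteria guarantee maturity?**

No. Cells lose NG2, gain CC1 and develop linear curves before they make myelin. Without sheath evidence, she should report drug responses in "differentiating (putatively premyelinating) oligodendrocytes" and explain how she picked them.

**3. How can she find out what she recorded?**

She should stain the filled cells for MBP and follow their branches through confocal planes about 0.3 µm apart. Continuity with MBP+ sheaths establishes myelination, while a negative counts only where nearby myelin stains at the same depth. Because the dimming is known qualitatively from cortex, she should also check it in fixed spinal cord using anti-GFP. Myelinating cells that emerge only after amplification would suggest that her live search missed them.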